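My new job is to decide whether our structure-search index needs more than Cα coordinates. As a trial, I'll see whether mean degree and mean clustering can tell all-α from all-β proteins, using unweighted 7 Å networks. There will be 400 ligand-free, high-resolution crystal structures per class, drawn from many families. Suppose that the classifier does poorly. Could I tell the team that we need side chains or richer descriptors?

The obvious objection is sample size, but 400 varied proteins per class is ample for a model with two predictors.

What bothers me more is that I'd be judging the raw data through one fixed conversion of them. Thresholding keeps some distinctions and discards others. If the threshold lies beyond the scale on which two kinds of object differ, they can come out alike even though the original measurements distinguish them well.

My conversion is the 7 Å contact rule. Near 5.5 Å, helical residues two and three apart can close triangles that sheets mostly lack, and a longer reach probably fills in triangles for both. So my trial is tilted towards failure. I'd be tempted to say that the averages lose sequence separation, or that Cα atoms are too crude, and we'd enlarge the index on bad grounds.

I could report overlap at 7 Å and nothing broader. The same coordinates and averages separate the classes at about 5.5 Å, with the useful window opening below roughly 6 Å and collapsing by 5.0 Å. Before advising anyone, I'll run cutoffs from 5.0 to 8.5 Å, with steps of 0.1 Å through the first ångström and sequence neighbours included. I'll fit a logistic regression at each, pick one using training families alone, and report both classes' accuracies on the remaining families, together with the width of the window.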